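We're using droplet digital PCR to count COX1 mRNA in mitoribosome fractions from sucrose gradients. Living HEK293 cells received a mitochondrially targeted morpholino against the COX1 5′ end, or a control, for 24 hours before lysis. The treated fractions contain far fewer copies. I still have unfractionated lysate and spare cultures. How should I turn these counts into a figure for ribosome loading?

Count COX1 in that lysate, then divide the bound fold change by the input fold change. Otherwise you risk overstating the defect: without cutting RNA, this blocker can rapidly and heavily deplete the message in cells, unlike in isolated mitochondria. Repeat earlier, including an internal-site morpholino, which should preserve the RNA, and demonstrate silencing by pulse-labeling proteins under emetine.

Poor translation possibly drives depletion, although labs disagree, for unclear reasons, over whether ribosome inhibitors reduce, elevate or leave COX1 mRNA alone. Check input yourself for each target, since transcripts behave differently.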